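When Streptomyces gene clusters are captured from genomic DNA by recombination in yeast (TAR cloning), long homology arms and selection against empty vector work together in one vector. With 1 kb arms on either side of a whole counter-selectable URA3 cassette, most clones are correct, even for clusters where the usual designs fall short. For such clusters, 50 bp homology hooks between the ADH1 promoter and URA3 give no clones, while 1 kb arms without counter-selection give much empty vector and few or no correct clones. The hooks probably recombine poorly because they are short, although their sequence or placement could be responsible instead. They cannot simply be extended to 1 kb, because the gap between promoter and gene tolerates only about 130 bp in total. Move the arms outside the cassette instead.

1. Amplify about 1 kb from each boundary of the cluster. Both arms must match the same genomic restriction fragment, in their genomic order and orientation.

2. Assemble the vector in this order, with no other copy of URA3 in the backbone:

   backbone – left arm – ADH1 promoter – cut site – URA3 – right arm – backbone

   Keep only a short linker between promoter and gene, carrying a unique restriction site such as PmeI.

3. Linearize at that site. The arms work even though they are not at the tips of the linear vector. If the ends simply rejoin, URA3 expression is restored and 5-fluoroorotic acid (5-FOA) kills the cell. If both arms recombine with the target, the cluster replaces the cassette and the cell survives.

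4. Transform spheroplasts of a yeast strain lacking functional URA3, such as VL6-48N, and select for the backbone's yeast marker on 5-FOA. Conditions that work are 0.1–0.2 µg of vector, 2–4 µg of digested genomic DNA and 1 mg/ml 5-FOA.

5. Screen colonies by PCR for both ends and the middle of the cluster, because counter-selection does not remove all background.

This advantage is known for closely related Streptomyces clusters in one yeast strain and vector family, and isn't established for unrelated or much larger clusters, other genera or low-GC DNA. For such targets, you can transform equal amounts of the short-hook and long-arm vectors using the same spheroplasts and genomic digest. Plate both on 5-FOA and compare the numbers of correct clones.

Short hooks can capture other clusters, and long arms alone sometimes suffice, so keep a design that already works for you. When short hooks yield nothing or empty vector dominates, use 1 kb arms flanking the whole cassette, together with counter-selection.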